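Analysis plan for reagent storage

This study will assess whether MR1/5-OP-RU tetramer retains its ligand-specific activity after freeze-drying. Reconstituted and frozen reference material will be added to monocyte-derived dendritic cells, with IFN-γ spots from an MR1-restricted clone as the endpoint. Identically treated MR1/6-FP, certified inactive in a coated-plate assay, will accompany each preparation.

The control was certified without dendritic cells, whose presence can make high concentrations of MR1/6-FP stimulatory. Because evidence is limited to one clone, we will measure any upturn for each preparation. Every agonist dose will have a matching 6-FP dose in complete coculture, compared with reagent-free coculture. We will plot each control curve and report where it departs from background. Activity will count as ligand-specific only at doses where the control remains at background, and storage conditions will be compared where the agonist response is also unsaturated.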